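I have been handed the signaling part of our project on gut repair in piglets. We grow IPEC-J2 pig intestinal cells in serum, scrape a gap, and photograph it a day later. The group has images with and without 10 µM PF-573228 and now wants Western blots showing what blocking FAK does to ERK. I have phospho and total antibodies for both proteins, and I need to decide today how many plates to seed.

My instinct is to expect less phospho-ERK, or little change, and harvest once. Yet in Caco-2 cells this drug can raise it within an hour and keep it high at 24 hours while migration slows. Elsewhere FAK inhibition lowers it or leaves it alone, so I must find the direction in our pig cells.

I'll seed for 1-hour and 24-hour harvests, each with its own vehicle wells. For both kinases I'll divide treated phospho/total by vehicle phospho/total and test two-sided. FAK-pY397 will tell me whether the drug worked, however dark the ERK bands look.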